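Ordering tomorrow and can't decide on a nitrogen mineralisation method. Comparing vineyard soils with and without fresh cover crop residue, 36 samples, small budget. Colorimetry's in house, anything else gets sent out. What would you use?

I'd use a 28-day aerobic incubation with in-house colorimetry, which gives net mineralisation cheaply.

1. Weigh out four 10 g portions per sample, keeping the residue in, and incubate at 25 °C and about 55% water-holding capacity.
2. Extract one each on days 0, 7, 14 and 28 with 50 mL of 2 M KCl, shaking for an hour. Early dates catch temporary immobilisation.
3. Measure ammonium by salicylate and nitrate by vanadium chloride, with standards in KCl. Subtract day 0 mineral nitrogen, and expect some negative values with residue.

Order 1.5 kg of KCl, both reagent sets, filters and microplates, and run blanks because filters can carry ammonium.

A seven-day anaerobic incubation at 40 °C suits a quick ranking, but represents fresh residue poorly. Pay for ¹⁵N only if you need gross rates.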